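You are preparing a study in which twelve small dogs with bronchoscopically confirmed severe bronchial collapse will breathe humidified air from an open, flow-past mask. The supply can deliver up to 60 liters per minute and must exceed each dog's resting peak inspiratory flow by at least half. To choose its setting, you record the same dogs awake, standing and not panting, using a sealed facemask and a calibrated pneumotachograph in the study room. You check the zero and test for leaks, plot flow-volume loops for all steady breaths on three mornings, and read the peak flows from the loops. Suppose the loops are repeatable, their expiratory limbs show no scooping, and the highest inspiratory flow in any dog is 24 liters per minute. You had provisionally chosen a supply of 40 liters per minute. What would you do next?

One and a half times 24 liters per minute is 36, so a supply of 40 meets the requirement provided I can trust the peak. A small dog at rest breathes perhaps two to four liters per minute, with peak inspiratory flow several times that. A maximum of 24 across all dogs and breaths is therefore plausible, and gives no hint of an underestimate.

The absence of expiratory scooping deserves some thought in dogs with severe collapse. Scooping appears when narrowed airways restrict flow during expiration, and quiet breathing may never generate the pressures or flows needed to show it. These are tidal loops, so an unremarkable shape is compatible with the bronchoscopic diagnosis. Intrathoracic bronchi also tend to be pulled open during inspiration, which is the phase I need. Nothing about choosing the supply depends on demonstrating expiratory obstruction.

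Could the recording have missed some flow? A leak would lower the peak, and an offset would shift it, but I checked both on a calibrated instrument. A pneumotachograph ordinarily responds within hundredths of a second, while a resting breath takes a second or more, so appreciable smoothing is unlikely. The sealed mask adds a little resistance, which could reduce flow, and some dead space, which tends to increase ventilation. Neither gives me a reason to expect a substantial underestimate in steadily breathing dogs. The true maximum would have to exceed about 26.7 liters per minute before 40 failed the rule, and I have already taken the highest value from three repeatable mornings.

Panting could produce higher flows, but the requirement concerns resting breathing, which I measured in these same dogs in the study room. Turning the supply up to 60 would add noise and draft, and could unsettle the animals without meeting any further need.

I am confident that the measurement is adequate for this choice. I will keep the supply at 40 liters per minute, about 1.67 times the highest resting peak, and proceed with the study.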